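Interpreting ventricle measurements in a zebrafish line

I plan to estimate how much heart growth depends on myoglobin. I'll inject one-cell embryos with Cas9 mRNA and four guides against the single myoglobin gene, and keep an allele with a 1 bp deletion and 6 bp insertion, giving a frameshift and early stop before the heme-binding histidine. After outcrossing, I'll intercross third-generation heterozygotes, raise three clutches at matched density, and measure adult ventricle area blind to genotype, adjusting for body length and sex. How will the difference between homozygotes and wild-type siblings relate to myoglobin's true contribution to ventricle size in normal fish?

An early stop can trigger mRNA decay, which in zebrafish sometimes upregulates genes of similar sequence. To mask a ventricle phenotype, though, such a gene would have to be induced and take over myoglobin's job. There is no second myoglobin here, and cytoglobins and neuroglobin are distant relatives, normally far less abundant in heart muscle, so substantial rescue by that route is unlikely.

Truncation before the heme-binding histidine should abolish function, while outcrossing and sibling comparisons limit background effects. The adjusted difference should therefore be a fair estimate, within sampling error, of myoglobin's net lifelong effect on ventricle size. Little or no difference would mean that heart growth barely requires it under your rearing conditions.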